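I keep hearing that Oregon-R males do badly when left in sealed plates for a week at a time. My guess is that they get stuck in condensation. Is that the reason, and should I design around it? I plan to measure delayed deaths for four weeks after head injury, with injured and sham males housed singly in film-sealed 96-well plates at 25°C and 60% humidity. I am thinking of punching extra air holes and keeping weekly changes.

You have heard correctly about survival, but your explanation is still a hypothesis. Oregon-R males in that setup survive four weeks less well with weekly changes than with changes every 2–3 days. There are reports of droplets forming and running together inside plates, yet food going bad or drying out could also account for the deaths. A new plate gives the fly new food, walls and film all at once, so the improvement does not single out water.

I therefore wouldn't rest the experiment on air holes. They address just one possible cause, and they might dry the food faster. Don't bother with 48- or 24-well plates either, since they don't help.

Do plan around the deaths themselves. A male lost to housing in week three would be scored as a delayed injury death, and subtracting the sham rate may not correct that if injured flies cope differently with old plates. Frequent replacement improves survival regardless of the mechanism, so keep your usual film and move injured and sham males to fresh plates together every 2–3 days.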